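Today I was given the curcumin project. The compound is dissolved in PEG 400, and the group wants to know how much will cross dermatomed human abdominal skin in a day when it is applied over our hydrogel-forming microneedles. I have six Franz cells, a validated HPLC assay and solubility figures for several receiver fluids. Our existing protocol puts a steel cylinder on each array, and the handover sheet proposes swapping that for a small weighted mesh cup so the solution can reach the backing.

What will keep the needles in? They barely swell in PEG 400, so their water has to come from the skin. A loose cup can let them slip out before they take any up, and those cells would read zero however well curcumin permeates.

I need the cell's clamp to do the holding. I'll fix the skin beneath a 0.5 mm steel ring, which leaves room for swelling, and press the array in through its opening for 30 seconds over dental wax. A rigid perforated steel disc goes across ring and array, followed by the donor chamber. Only after clamping all of that to the receiver will I add about 1 mL of solution and seal it. I'll use a receiver fluid that maintains sink conditions, sample by 15 minutes and include needle-free cells.

Experience with this arrangement is limited and comes from piglet skin, so I'll pilot the ring thickness on our tissue. When I open the cells, I want to see swollen, embedded needles and a complete pattern of holes with methylene blue.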